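It seems obvious that keeping a receptor's whole outer region should help it fold on the surface of yeast. Yet a few greasy residues beside the membrane can sharply reduce display, probably by making the protein clump inside the cell.

Keeping nearly all of the ligase AMFR also disappoints. Attached to an enzyme that marks bound proteins, it marks very little, although small fragments work, possibly because they are less obstructed. Both longer proteins conceal an ability that their shorter versions reveal.

**Exercise**

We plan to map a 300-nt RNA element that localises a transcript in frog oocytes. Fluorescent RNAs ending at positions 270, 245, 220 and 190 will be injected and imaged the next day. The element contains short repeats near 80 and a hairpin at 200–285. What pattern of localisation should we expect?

**Solution**

The series passes through a structure before clearing it, and unneeded material can inhibit for as long as some remains. The broken hairpin in the three longest RNAs corresponds to the troublesome extra protein, although it would probably act by mispairing. Those three might fail while the shortest localises. This is only a suspicion for localisation elements, but dismissing that result would exaggerate the element's size.

Three failures would not show that the hairpin is required. Inject the 190-nt RNA whatever the others do, and add ends at 195 and 183. If these localise reproducibly, take the shortest as the provisional boundary, and continue inward through the next whole domain.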